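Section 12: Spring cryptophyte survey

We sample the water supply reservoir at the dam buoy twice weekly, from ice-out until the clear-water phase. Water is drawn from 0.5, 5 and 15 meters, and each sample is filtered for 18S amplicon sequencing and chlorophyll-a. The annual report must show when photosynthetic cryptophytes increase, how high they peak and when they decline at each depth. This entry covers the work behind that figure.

1. **Base the figure on cells scored for plastids.** Discarding CRY1 and Goniomonas reads is insufficient, because other aplastidic cryptophytes apparently classify with photosynthetic genera. They can outnumber the phototrophs outside the bloom and create a false peak.

2. **Preserve two aliquots with every DNA sample,** since extracts cannot be scored later. Store one in Lugol's solution. Fix the other with Lugol, formaldehyde and thiosulfate, collect it on a 0.8 µm filter within 24 hours, and freeze it.

3. **Count and measure chloroplast-bearing cryptophytes in settling chambers.** Multiply concentration by mean cell volume for each taxon and add the products. This biovolume allows for size differences.

4. **Run CARD-FISH** (fluorescence in situ hybridization with signal amplification) to recognize colorless cryptophytes too. Use CryptoB and a CRY1 probe on separate filter sections, counterstain with DAPI, and record chloroplast autofluorescence for every positive cell.

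5. **Verify probe specificity and process a known phototroph alongside.** Stray binding or faded chloroplasts would inflate the heterotroph count.

6. **Convert to concentrations.** Plastidic cells per mL = (plastidic positives ÷ all DAPI-stained eukaryotes) × eukaryotes per mL. Repeat for aplastidic cells, then subtract CRY1 to estimate what excluding that lineage misses.

7. **Plot plastidic counts or biovolume for each depth,** because layers can peak at different times. Draw reads and aplastidic cells as their own series. Never apply a constant correction to reads, as the plastidic fraction varies.

8. **Compare peak dates and heights with pigments,** ideally cryptophyte-specific ones. A read peak lacking both pigment and plastidic cells suggests heterotrophs, although copy number and shifts in other taxa also affect reads.

9. **If cells were not saved,** seek archived material or monitoring counts. Failing that, label the reads as plastidic and aplastidic cryptophytes combined.

The supporting evidence is limited, and the hidden cells' identity is inferred. Read filtering may suffice if our own season-long counts show few aplastidic cells outside the excluded lineages.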